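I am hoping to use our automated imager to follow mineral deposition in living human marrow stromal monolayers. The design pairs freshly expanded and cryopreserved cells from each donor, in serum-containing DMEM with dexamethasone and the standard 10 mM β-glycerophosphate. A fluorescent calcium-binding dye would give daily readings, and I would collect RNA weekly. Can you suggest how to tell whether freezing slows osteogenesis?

Ordinarily you would compare the fluorescence curves, but a shared recipe does not ensure a shared phosphate dose. Release from β-glycerophosphate starts over with each medium change and accelerates as cells differentiate, so a lagging culture also sees less phosphate. Pairing donors cannot remove that difference, and your markers respond to dose.

Give both arms 3 mM sodium phosphate, made from monobasic and dibasic solutions mixed to pH 7.4, for steadier exposure. Expect less mineral. Add induced RNA controls with no supplement.

Your dye cannot report composition, so dissolve the mineral from parallel washed layers in hydrochloric acid and assay calcium and phosphate colorimetrically. I would attribute a molar ratio far below 1.63 to precipitation, though I would reconsider if the excess phosphate proved to be non-mineral.

Experience varies from lab to lab, so first compare both sources in two donors, sampling medium around feeds and including cell-free wells. Absent mineral, a low ratio or cell-free deposits would change my mind about the dose. Barring those, run the imaging study with 3 mM sodium phosphate.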